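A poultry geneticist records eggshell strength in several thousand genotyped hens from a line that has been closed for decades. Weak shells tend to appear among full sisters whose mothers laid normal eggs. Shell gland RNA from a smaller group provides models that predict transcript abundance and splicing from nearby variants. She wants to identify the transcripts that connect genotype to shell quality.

Such data arise from two chromosome copies, each producing its own RNA. A splice-altering allele therefore changes transcripts in proportion to its dosage, G. If one good copy suffices, shell strength instead follows R, which equals one when G = 2 and zero otherwise.

With allele frequency q and Hardy-Weinberg proportions, Var(G) = 2q(1−q), Var(R) = q²(1−q²) and Cov(G,R) = 2q²(1−q). Their squared correlation is thus 2q/(1+q), roughly the share of chi-square signal an additive scan retains. At q = 0.25, that is 40%.

It follows that RNA is best modeled with G and the trait with R, while both track one haplotype. Test 1/0/0 and 0/0/1 in a mixed model, since either allele could be recessive. Take each variant's stronger z-score, changing its sign for 1/0/0. Where these peaks exceed the additive ones, insert the unthresholded scores into S-PrediXcan's Z = Σ w·z·σ(variant)/σ(prediction), where w is the dosage weight and σ a standard deviation.

Selection inflates these scores, and dosage correlations only approximate recessive ones. Calibration is unproven, so examine inflation outside peaks and require colocalization using the same recessive statistics.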